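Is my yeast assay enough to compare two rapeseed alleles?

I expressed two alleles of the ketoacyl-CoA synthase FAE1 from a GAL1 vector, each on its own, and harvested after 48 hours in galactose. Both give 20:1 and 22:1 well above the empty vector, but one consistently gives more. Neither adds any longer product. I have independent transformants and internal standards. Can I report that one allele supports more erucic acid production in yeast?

Yes, the standard comparison answers your question.

There is a similar-looking experiment in which "more product, same length" deserves suspicion. It involves pairing a CER6-type synthase with a GL2 or CER2 accessory protein and asking whether the partner pushes chains past 28 carbons. Galactose induction can hide that step, so people should retest with GPD-driven genes in a wild-type diploid, on glucose for 72 hours.

You have FAE1 by itself, and its expected products, including erucic acid, are already there to measure. Your claim does not rest on a missing peak or on the role of an accessory protein, so keep your constructs.

Identify erucic acid with an authentic standard, because yeast can make other 22:1 isomers. Quantify it against your internal standard, divide by dry weight, and subtract any empty-vector background. Compare the alleles using transformants as replicates, and report the difference with its uncertainty and your culture conditions. If you also want to say that one enzyme is intrinsically more active, you will need to account for protein abundance.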